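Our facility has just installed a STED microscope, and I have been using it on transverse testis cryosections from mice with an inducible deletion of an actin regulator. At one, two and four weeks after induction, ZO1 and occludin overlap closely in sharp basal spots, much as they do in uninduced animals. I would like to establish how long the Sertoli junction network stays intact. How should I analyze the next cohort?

Most people would start by plotting colocalization against time, but fragments can retain both proteins. Even at STED resolution, a transverse section cuts the mesh edge-on, so broken and intact networks can look alike.

Change the viewing direction. At each time point, fix teased tubules, stain for ZO1 and mount them whole. Take ordinary confocal stacks through the wall nearest the coverslip and project them, leaving out the far wall. Check several regions per mouse for connected borders or scattered pieces. Uninduced tubules processed alongside must show a continuous mesh. Subtle early defects may still escape detection.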